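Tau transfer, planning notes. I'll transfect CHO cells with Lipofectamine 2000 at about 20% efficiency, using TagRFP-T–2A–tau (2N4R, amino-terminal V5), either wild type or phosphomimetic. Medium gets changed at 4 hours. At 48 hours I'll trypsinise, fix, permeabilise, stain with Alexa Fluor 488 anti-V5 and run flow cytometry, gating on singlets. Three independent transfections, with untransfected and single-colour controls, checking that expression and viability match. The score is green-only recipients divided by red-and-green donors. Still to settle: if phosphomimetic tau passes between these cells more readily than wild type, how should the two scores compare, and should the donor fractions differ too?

The 2A peptide gives separate TagRFP-T and tau proteins from one transcript. Transfected cells should therefore be red and green, while an untransfected cell that takes up tau should be green only. Dividing recipients by donors adjusts for modest differences in transfection, and singlet gating keeps attached pairs from being counted as one cell. I'll set the gates from the untransfected and single-colour controls and use the same ones throughout.

Could V5 itself alter release or uptake? It is only 14 residues on a 441-residue, largely disordered protein, and both constructs carry it in the same position. Any general effect on transfer would apply to both. To create or reverse a difference, the tag would have to interact specifically with the phosphomimetic substitutions, and nothing here suggests that it does. The tagged constructs are a fair comparison.

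The donor fraction is set by how many cells receive and express plasmid, which should not depend on how readily tau later moves. Donors keep making tau, so exporting a small share will not take them out of the double-positive gate. Recipients gain tau without the red marker, so they do not enter it. With expression and viability matched, greater transfer should increase the numerator and leave the denominator about the same.

For illustration, 2,000 donors and 100 recipients among 10,000 singlets give a score of 0.05, while the same donors with 200 recipients give 0.10. The actual size of the difference has to come from the experiment, comparing the constructs within each of the three transfections.

If phosphomimetic tau transfers more readily, its score should be higher than wild type because there are more green-only cells, and the donor fractions should be similar, at roughly 20% for both.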